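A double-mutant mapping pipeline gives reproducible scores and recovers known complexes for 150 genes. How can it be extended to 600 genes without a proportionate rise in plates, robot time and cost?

I would cross a subset of about 100 to 150 informative queries against the full array of 600 genes. Clustering depends on comparing interaction profiles, and every array gene still gets a complete profile across those queries. Going from 150 to 600 genes raises the number of unique pairs about sixteenfold, from roughly 11,000 to 180,000, so the design matters more than small savings in handling.

Choose queries from your existing map by taking one or two from each complex or cluster, favoring those with many strong, reproducible interactions. Reserve about a third of the slots for processes represented only among the new genes. Before committing, subsample the queries in your current data and plot how well known complexes are recovered against query number. The plateau gives you a lower bound for the larger, more diverse set.

Next, raise the density. Assuming you are pinning microbial colonies, a 1536 plate holds all 600 strains in duplicate, with room for a control border two colonies deep. At two plates per query, 120 queries need 240 plates per selection step. Pilot about ten previously screened queries first, because smaller colonies are noisier and compete more for nutrients. Randomize array positions and include plenty of neutral strains so that normalization holds for queries with many interactions.

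Run the screen in rounds, keeping about a quarter of the budget for new queries from clusters that remain poorly resolved. Repeat a neutral query and two or three reference queries in every batch to track drift.

The trade-off is that you will miss direct interactions between genes that were never queries, and imputation gives only rough estimates of them. With half or more of the pairs unmeasured, a shared query panel can impute better than randomly scattered pairs, probably because finding similar genes requires shared partners, which under scattering shrink with the square of coverage. This may not hold for every map, so mask your current data both ways at the planned coverage and compare, then measure some random pairs outside the panel to check the predictions. If you need every pair, pooled barcoded double mutants or dual-guide CRISPRi scale better, but the development and sequencing costs pay off mainly when you plan several maps or conditions.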